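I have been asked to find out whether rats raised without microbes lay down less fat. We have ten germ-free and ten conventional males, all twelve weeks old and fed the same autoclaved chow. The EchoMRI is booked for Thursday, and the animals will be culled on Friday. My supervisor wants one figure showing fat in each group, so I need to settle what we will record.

Most people would plot the scanner's grams of fat and test the difference. But germ-free rodents have a hugely enlarged caecum, and in mice EchoMRI appears to score its contents sometimes as water and sometimes as fat. Anything from a few per cent to roughly half of the fat reading may be spurious. My germ-free rats could be leaner and still scan the same as the controls.

Could I rescue the scan? Taking the caecum off the body weight leaves the false fat in the reading. A fixed discount fails because the error differs between animals, and calibration does nothing about gut contents. Scanning carcasses without the caecum brings its own artefact, which can raise fat readings even in conventional mice.

So my primary outcome has to be fat that is dissected blind and weighed.

1. On Thursday I will scan the live rats for lean mass, which should be much less unevenly affected.
2. On Friday I will weigh each rat, then remove and weigh its full caecum.
3. I will pass the coded carcass to a colleague who has seen neither the group label nor the caecum, since either would give the game away.
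4. She will dissect and weigh the interscapular brown, inguinal white and visceral white fat, following boundaries we fix beforehand.
5. I will compare each depot in grams, then fit depot mass = intercept + group effect + slope × size. Size will be lean mass or body mass minus full caecum, because total weight would count gut contents as rat.

The figure will show depots, labelled as an index of adiposity because they omit some body fat.

I am extrapolating from limited mouse evidence, so I will also plot scanned fat against summed depots by group. If the germ-free rats sit higher or scatter more, that points to caecal interference in them too.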